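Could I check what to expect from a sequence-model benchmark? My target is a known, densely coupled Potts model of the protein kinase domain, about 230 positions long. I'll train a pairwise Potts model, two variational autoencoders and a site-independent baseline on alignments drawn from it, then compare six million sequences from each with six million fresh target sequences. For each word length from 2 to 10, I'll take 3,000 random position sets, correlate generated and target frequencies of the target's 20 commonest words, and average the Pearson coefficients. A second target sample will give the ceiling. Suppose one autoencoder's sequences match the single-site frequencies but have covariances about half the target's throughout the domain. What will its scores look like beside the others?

Pearson correlation ignores uniform scaling, so halved covariances could look perfect if you correlated the covariances themselves. You are correlating word frequencies, however, which combine a correct single-site contribution with a weakened coupling contribution, so the deficit will change their relative values. Single-site frequencies dominate short words, while missing couplings accumulate in longer ones. Six million sequences should resolve this, with your ceiling showing the sampling noise.

Expect all models to score high at length 2 and then separate. This autoencoder should fall increasingly below a well-fitted Potts model, which stays near the ceiling, while remaining above the independent baseline. It should also trail the other autoencoder if that captures couplings better.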